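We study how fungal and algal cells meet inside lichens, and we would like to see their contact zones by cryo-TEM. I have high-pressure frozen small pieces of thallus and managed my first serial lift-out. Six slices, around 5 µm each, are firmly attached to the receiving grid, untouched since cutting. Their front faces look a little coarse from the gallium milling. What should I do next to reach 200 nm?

Cover the tops of your slices before you touch those coarse faces. Platinum laid directly on a rough face contains holes, which cause uneven milling and streaked lamellae. Smoothing the face first sounds sufficient, but it falls short even at low current, apparently because the exposed top passes its own irregularities down the cut.

1. Apply organometallic platinum to the tops for approximately 20 seconds, with the grid at right angles to the injector.
2. Put the grid at right angles to the ion beam and polish each face through that layer at 30 kV and 1 nA.
3. Once the faces look smooth, coat them for approximately 60 seconds at the milling angle of about 10°.
4. Thin in stages, stepping down from 1 nA to 50 pA, and overtilt by 0.4–0.8° for the finish.

This approach rests on qualitative experience with plant roots and has worked inconsistently in other hands. Try one lichen slice and image it by cryo-TEM. You want uninterrupted platinum along the front. If streaks trail from holes, revisit your capping, polishing and coating.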